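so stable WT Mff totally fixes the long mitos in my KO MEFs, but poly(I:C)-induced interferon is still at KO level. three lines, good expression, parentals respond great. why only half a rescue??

My first suspect is phosphorylation of the add-back. In MEFs, stably expressed WT Mff can become excessively phosphorylated at its AMPK site (S146, but check your isoform's numbering), for unclear reasons. That form drives fission, while MAVS clustering and signalling need unphosphorylated Mff, so shape can recover without interferon.

Compare the ratio of phosphorylated to total Mff with parentals, using 2 hours of 2 mM AICAR or 20 µM compound C as high and low references. Then try transient WT Mff without selection, or stable S146A, which can rescue interferon without obvious fission but escapes AMPK control. Include empty vector and unstimulated wells, keep cells well fed and read Ifnb1 mRNA about 8 hours after poly(I:C).

If neither rescues, suspect the KO line's background, since MEFs vary a lot in interferon competence. Knock out Mff afresh in the parentals with two guides and assay the pools, or use siRNA. Long mitochondria with normal interferon would point to your KO line. Compare labelled poly(I:C) uptake and blot for MDA5, RIG-I, MAVS and IRF3. Recovery after overnight priming with about 100 U/ml IFN-β would suggest low tonic signalling.

If fresh knockouts do lose the response, sort or induce the add-back to endogenous levels, and check whether it suppresses interferon in parentals. After that, try another splice isoform or remove any tag.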